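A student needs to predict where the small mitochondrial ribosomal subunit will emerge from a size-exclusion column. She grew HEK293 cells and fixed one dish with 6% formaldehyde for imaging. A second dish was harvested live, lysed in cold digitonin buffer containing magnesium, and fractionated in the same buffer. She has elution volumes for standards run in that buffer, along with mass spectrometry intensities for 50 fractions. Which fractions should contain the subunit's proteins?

Start from what produces a peak. The column sorts particles by size, and the mass spectrometer reports each protein wherever its particle emerges. The relevant mass is therefore that of whatever survives extraction.

When fixed cells are extracted in SDS, survival requires covalent links. Matrix complexes can lack enough links even when cytosolic ones hold, so their proteins can emerge as monomers. Here, however, the column received live-harvested material in digitonin and magnesium. Noncovalent contacts hold the particle together, crosslinking plays no part, and the usual prediction from assembled size applies.

A particle that can enter a fraction K of the pore volume elutes at Ve = V0 + K(Vt − V0), where V0 is the void volume and Vt is the total liquid volume. Within the resolving range, K falls roughly linearly with the logarithm of mass, giving Ve = a − b log M.

Fit a and b to the standards and insert roughly one megadalton. Expect the free small subunit's proteins together near that volume, allowing for shape, with any complete mitoribosomes eluting earlier.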